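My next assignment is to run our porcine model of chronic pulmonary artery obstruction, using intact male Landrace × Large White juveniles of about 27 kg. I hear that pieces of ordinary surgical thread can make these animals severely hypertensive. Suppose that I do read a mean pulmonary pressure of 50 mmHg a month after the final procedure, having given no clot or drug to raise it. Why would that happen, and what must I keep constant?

The silk itself is the cause. Long strands form plugs with fibrin in the large pulmonary arteries, and those vessels are still blocked four weeks after the last delivery. Pressure rises, while cardiac output and right ventricular ejection fraction fall.

Why it gets so severe is less settled. A long strand may catch in a vessel that a snippet would pass through, but the sheer amount of silk could be the explanation instead. I therefore shouldn't shorten the strands or economize on them, and I won't write that length is the proven mechanism.

I'll cut size 0 silk to 15 cm and expect to need 15–30 pieces per visit, each flushed separately through a pulmonary artery sheath with saline. The visits will be a week apart, going left, right, left, with the right cranial lobe untouched. Delivery ends once mean pulmonary pressure passes 40, 45 and 50 mmHg, respectively, or earlier for falling output, mean systemic pressure under 60 mmHg or complete angiographic occlusion. I'll hold that recipe fixed and add nothing to it.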